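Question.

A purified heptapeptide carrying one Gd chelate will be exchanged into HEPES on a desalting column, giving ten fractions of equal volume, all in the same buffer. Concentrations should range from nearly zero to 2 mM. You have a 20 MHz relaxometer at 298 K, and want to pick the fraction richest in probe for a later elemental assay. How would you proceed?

Model answer. Differing backgrounds could confuse the comparison, but every fraction has the same buffer.

Reading rate as concentration treats relaxivity as fixed, and a wrongly fixed factor transfers its error to the quantity inferred. Peptide chelates can indeed double their r1 over this range, probably by self-association, so one slope could misstate both dilute relaxivity and concentration ratios.

To mislead us here, however, the effect would have to change the order of the fractions. A relaxivity that rises with concentration only makes richer fractions relax faster still. I would therefore measure T1 once per fraction in the usual way and send the one with the shortest T1 for assay. No calibration series is needed.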